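How can an accurate measurement miss something that really happened? Damage a zebrafish's sensory hair cells for a day, then add a label for DNA replication. The cells can return with no extra labelling, probably because their precursors copied their DNA before the label arrived. You would think division played no part.

Or grow seedlings on rapamycin. Their roots can slow for a day or two and then recover, possibly because the drug precipitates. Measure length on day six and the plants seem barely sensitive. The mechanisms differ, but both observers arrive after the action.

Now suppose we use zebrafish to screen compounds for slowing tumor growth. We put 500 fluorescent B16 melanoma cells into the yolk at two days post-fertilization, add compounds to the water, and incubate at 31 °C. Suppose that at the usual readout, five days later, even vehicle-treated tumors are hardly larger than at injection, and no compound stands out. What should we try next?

We too have left the opening days unwatched. Tumor expansion could be over, like that burst of replication, and a compound's early effect obscured, like the slowing of those roots. If controls grew and then collapsed, we might discard useful drugs.

B16 can do this in yolk, reaching around 170% of its starting burden on day three and falling by day four, probably because the host rejects it. But labs disagree, and here there is another possibility: some cells never expand in yolk, though they grow elsewhere. Earlier readings alone wouldn't fix that. So compare yolk with the perivitelline space, keeping cells and temperature the same, and photograph daily. Pick a site where controls grow. If they peak, fix that day for scoring compounds, and analyze the subsequent loss separately. If they climb throughout, keep the final readout.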